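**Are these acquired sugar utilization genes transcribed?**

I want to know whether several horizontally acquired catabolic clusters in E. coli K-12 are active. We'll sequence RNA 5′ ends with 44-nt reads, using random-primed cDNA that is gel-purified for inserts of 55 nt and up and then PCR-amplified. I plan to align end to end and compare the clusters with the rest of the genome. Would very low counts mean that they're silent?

Not from that alignment alone. Short inserts get through gel purification in these libraries, and about half your reads could contain adapter. A cluster yielding mostly short inserts would look quiet because its reads were discarded.

Plot where the 3′ adapter starts in a raw sample. If it is frequent, collect exact full-length matches, then repeatedly shorten the unmatched reads by one 3′ base and collect the new matches. Record the 5′ position, strand and matched length. Split reads with n hits into weights of 1/n, and save unique-only counts as well.

Very short matches can arise by chance, so try stopping at 15 nt and use only lengths that map clearly better than shuffled reads.

At each length, calculate (cluster reads / all mapped reads of that length) / (combined cluster length / genome length). Uniform coverage scores 1. Do the same for your comparison genes and for non-promoter controls. Judge the clusters' activity from the signal that persists in uniquely mapped reads at reliable lengths.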